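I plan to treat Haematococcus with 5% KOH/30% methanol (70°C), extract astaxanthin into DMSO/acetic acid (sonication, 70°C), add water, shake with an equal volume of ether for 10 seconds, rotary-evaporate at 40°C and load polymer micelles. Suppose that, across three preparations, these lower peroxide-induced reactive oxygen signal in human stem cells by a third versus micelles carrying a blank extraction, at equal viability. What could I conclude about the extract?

What differs between my two sets of micelles besides the algal material? I first think of solvent residues, since DMSO scavenges some radicals and ether often contains the antioxidant stabiliser BHT, which concentrates on evaporation. The blank goes through the same solvents, though, so with the same ether lot and volumes it receives essentially the same BHT. An oily extract might retain a little more solvent, but most DMSO stays in the aqueous phase, and the remainder is diluted again during loading and dosing. I doubt that this small mismatch could remove a third of the signal.

Colour does not cancel against the blank. Astaxanthin absorbs near 480 nm, where fluorescein-type probes are excited, so could it simply dim the reading? Losing a third requires an effective absorbance of about 0.18. As a rough estimate, that takes nearly 1 μg of pigment per square centimetre, or tens of picograms per cell in a monolayer, which is implausibly high for washed cells at ordinary doses. It would mainly matter if I read through visibly orange medium. Equal viability also argues against the signal falling because fewer cells survive.

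Then I ask what the extract contains. The alkaline treatment removes much of the chlorophyll, but other carotenoids and lipids accompany astaxanthin into ether, and heat and alkali can hydrolyse, isomerise or oxidise some of the pigment. That limits which molecule I can credit, but all of these belong to the extract being tested.

I would conclude that the micelle-delivered extract reproducibly lowers the peroxide-induced reactive oxygen signal by about a third at this dose, supporting antioxidant activity in these cells beyond that of the carrier and process residues. The result does not establish that astaxanthin alone is responsible, or whether the extract acts by direct scavenging or through the cells' own defences.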